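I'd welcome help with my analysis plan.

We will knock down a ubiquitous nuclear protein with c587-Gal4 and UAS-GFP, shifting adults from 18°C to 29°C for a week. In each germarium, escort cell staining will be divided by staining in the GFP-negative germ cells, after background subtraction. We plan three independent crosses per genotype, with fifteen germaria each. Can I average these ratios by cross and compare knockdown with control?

Your ratios rely on unlabelled cells being unaffected, and a reporter can miss activity too faint to light it up. For that to distort a ratio, the reference cells must themselves undergo silencing. This happens in cap cells, where c587 RNAi lowers protein without visible GFP, even after cool rearing, probably because a trace of Gal4 makes enough hairpin.

Your reference, however, is the germ cells. The driver is somatic, its knockdown spares them, and they express your protein, so they are a suitable standard. Go ahead and average the fifteen ratios within each cross. Treat the three crosses as your replicates, and divide the knockdown mean by the control mean to estimate the fraction remaining in escort cells.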